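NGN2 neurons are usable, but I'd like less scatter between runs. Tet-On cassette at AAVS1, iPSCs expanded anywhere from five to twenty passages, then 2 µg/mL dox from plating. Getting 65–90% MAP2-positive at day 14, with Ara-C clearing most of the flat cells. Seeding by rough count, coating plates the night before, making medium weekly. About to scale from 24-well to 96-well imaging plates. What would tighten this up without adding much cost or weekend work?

I'd start by narrowing the passage range, since Tet-On cassettes can silence even at AAVS1. Bank a large batch of early-passage cells, reselecting first if there's a marker, and induce within two to five passages of thawing.

Next, count properly and seed single cells with ROCK inhibitor for the first day. Try 5,000, 10,000 and 20,000 per well once, then fix the density. Add dox fresh from frozen aliquots, and keep coating lots and Ara-C timing constant.

For 96-well plates, fill the outer wells with PBS, let cells settle for 20 minutes before incubating, and use gentle half-medium changes. Monday plating keeps early feeds on weekdays.

If scatter persists, freeze a large batch at day 3 of induction and thaw from that for each run.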